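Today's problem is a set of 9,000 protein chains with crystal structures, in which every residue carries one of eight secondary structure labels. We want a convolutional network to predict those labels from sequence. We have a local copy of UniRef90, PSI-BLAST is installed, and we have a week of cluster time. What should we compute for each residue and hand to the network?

Many of you will say three rounds, keep the last profile, and apply a sigmoid. But think about who joins the alignment as you iterate. Ever more distant relatives arrive, and their helices and strands need not end where yours do. That is probably why accuracy tends to slip with each further round.

So run two rounds and keep both profiles. Search each full sequence, allowing thousands of hits, with `-num_iterations 2 -save_each_pssm -save_pssm_after_last_round`, and write the profiles with `-out_ascii_pssm`. Leave out the last-round flag and your saved profile lags a round behind. Now put the two 20-column log-odds blocks side by side and add the one-hot encoding. You might gain a point or two over round 3 alone.

Leave the scores raw as well, since a sigmoid makes strong scores look alike, although that benefit is smaller and less certain.

Results differ between labs, so check this yourselves. Compare the stack with single rounds, and raw with sigmoid scores, on validation chains, using several seeds and a bootstrap over chains.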